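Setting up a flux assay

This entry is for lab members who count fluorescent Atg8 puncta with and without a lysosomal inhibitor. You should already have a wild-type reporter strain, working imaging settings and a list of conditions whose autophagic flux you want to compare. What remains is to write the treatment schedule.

Choose the incubation time by piloting an autophagy-null strain beside wild type.

1. Express the same reporter in both, because wild type alone cannot expose nonautophagic puncta.
2. Follow drug-minus-vehicle counts over time in every condition, so that preexisting aggregates cancel.
3. Take reproducible wild-type accumulation, with lysosomes impaired, as the minimum, since shorter treatments miss flux.
4. Take the null's first response as the maximum, even if inhibition is partial, since later counts include side effects.
5. Test and adopt one time in between, because the margin may be slim.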